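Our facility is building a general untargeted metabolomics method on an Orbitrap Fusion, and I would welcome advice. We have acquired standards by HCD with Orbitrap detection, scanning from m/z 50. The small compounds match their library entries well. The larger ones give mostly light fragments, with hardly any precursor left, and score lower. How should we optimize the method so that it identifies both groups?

Most people would lower the collision energy, because those spectra look overfragmented. Test the first mass before doing that. On the Fusion, ions beyond approximately five times that setting are detected poorly. Your start of 50 suits a Q Exactive, but here it can weaken fragments and surviving precursors above about 250. Gentler collisions would not repair that loss.

Reports from other laboratories disagree, so establish what your instrument does. Acquire a small, a medium and a large standard starting at 50, 70, 85 and 100, with identical collision energy and ion filling. Compare the absolute intensities of the heavy ions. Any that return as the start rises were being lost to the scan range.

Adopt the lowest start that retains the ions you need. Expect something near 85, which gives useful coverage to around 425. If fragments below 85 matter, validate an extra scan from 50 for precursors under 250.

Only then adjust energy, beginning with normalized steps of 10, 30 and 50%, and review the large compounds' library matches separately.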